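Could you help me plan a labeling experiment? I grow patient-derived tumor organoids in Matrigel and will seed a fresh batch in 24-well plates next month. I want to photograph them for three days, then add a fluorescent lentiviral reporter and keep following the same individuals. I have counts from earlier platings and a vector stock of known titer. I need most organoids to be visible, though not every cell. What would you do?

Change the matrix before you seed, because set Matrigel would leave nearly everything dark. Mix it cold, 1:1, with packed 0.5 wt% alginate microgels, seed shallowly, set at 37 °C, and add your reporter to the medium on day three. Although both ingredients sound like obstacles to a vector, their reputations do not predict this mixture. Plan on roughly 80–90% of organoids becoming positive. That expectation is based only on breast cancer organoids and a single reporter, so check a few wells against pure Matrigel before committing your batch.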